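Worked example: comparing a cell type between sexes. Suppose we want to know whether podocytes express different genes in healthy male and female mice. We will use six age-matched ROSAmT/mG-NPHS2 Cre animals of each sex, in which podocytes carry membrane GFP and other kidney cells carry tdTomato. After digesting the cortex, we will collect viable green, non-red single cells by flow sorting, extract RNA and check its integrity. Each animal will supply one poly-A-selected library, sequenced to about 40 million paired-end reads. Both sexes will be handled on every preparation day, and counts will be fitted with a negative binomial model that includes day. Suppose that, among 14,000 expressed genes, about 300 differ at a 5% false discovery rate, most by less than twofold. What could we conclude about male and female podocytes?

The counts reflect all polyadenylated RNA in the sorted tube, so I ask what I would see if male and female podocytes were alike. Proximal tubule is abundant and strongly sex-dependent, and its RNA could carry over. However, selecting green, non-red singlets excludes tubular cells and most attached fragments. Trace carry-over would also mainly yield low-count tubular genes retaining their large sex ratios. It could hardly shift hundreds of podocyte-expressed genes modestly. I would check Lrp2, Slc34a1 and Kap, expecting only a few suspect hits.

Digestion also induces stress genes, but both sexes share that exposure on each day. It would matter only if they reacted differently, which would show as a list dominated by Fos, Jun and heat-shock genes. That is unlikely to explain most of 300.

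I would conclude that healthy male and female podocytes share a largely common expression programme, with real, mostly modest differences in about 2% of expressed genes. Roughly 15 hits may be false, and Xist and Y-linked genes should provide the expected large differences. These are relative transcript levels, so they leave open whether hormones or sex chromosomes are responsible and whether function differs.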